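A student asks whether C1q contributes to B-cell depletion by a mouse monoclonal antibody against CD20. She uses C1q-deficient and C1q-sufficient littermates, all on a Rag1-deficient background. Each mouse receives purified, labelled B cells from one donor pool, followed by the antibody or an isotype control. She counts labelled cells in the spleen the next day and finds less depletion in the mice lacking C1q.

**1. When can a comparison like this wrongly credit the deleted protein?**

It can mislead when the agent must first bind the host's circulating IgG, as protein A does. Lifelong loss of an immune gene may change IgG amount or subclasses, so a weak response could reflect poorer complexes. Both genotypes then need the same polyclonal IgG before challenge.

**2. Do these mice need added IgG?**

They do not. Rag1-deficient recipients make no antibody of their own, and the monoclonal binds CD20 directly. The IgG responsible for depletion comes from the same vial in both genotypes, so the ordinary comparison is appropriate.

**3. How should she analyse and interpret the counts?**

For each treated mouse, she should calculate depletion as 1 − (labelled cells recovered / mean recovery in isotype controls of the same genotype). She should then report the genotype difference with a confidence interval. A clear reduction supports a contribution from C1q at this dose and time. A later harvest would show whether depletion is smaller in extent or merely slower.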